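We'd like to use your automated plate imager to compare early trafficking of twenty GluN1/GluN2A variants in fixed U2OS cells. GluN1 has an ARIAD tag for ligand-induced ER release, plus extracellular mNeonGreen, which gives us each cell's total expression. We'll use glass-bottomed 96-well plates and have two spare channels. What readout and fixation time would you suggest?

Uneven transfection is manageable, because you can normalize each cell to its own expression. The harder matter is getting a rate from a still image. A pool that loses material quickly stays small even when well fed. Certain fluorescent reporters in bacteria, for instance, fade despite constant promoter activity, partly through protein breakdown.

If we outlined the Golgi, as is customary, ER export would feed that pool and onward transport would deplete it. Your well-exported variants might score as failures.

A flat Golgi signal can occur in HEK293 cells, where GluN1/GluN2A reaches the surface by an hour without enriching in the GM130-positive region, although GluN1/GluN3A does enrich. Quick passage is an unproven explanation, and other groups' findings vary, so please send a U2OS test plate first. Include both wild-type receptors at 0, 30, 60 and 120 minutes, with separate wells for Golgi and surface staining.

If it confirms the timing, release with 1 µM ligand for 60 minutes, fix for seven minutes in 4% paraformaldehyde, stain for mNeonGreen without detergent, and refix. We'll report surface staining over native fluorescence.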